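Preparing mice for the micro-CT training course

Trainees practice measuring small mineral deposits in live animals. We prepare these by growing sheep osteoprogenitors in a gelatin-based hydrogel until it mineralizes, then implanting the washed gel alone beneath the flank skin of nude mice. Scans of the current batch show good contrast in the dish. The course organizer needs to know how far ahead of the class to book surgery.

The usual choice is to implant months ahead so that deposits grow, but without an osteoinductive factor they can disappear instead.

1. Operate one to two weeks before class and finish by week 3, because mineral may resorb after about week 5.
2. Add BMP-2 at implantation if the mice must serve later classes, because it induces lasting bone.
3. Scan a few mice weekly through week 5 beforehand, and schedule classes before mineral content falls substantially. The timing rests on limited evidence with human cells and may differ for sheep cells.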